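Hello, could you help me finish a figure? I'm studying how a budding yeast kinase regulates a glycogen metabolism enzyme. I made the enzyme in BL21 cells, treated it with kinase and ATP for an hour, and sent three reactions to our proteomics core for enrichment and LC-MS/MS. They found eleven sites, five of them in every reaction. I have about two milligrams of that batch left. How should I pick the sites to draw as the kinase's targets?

Use the leftover protein to find out what appears when the kinase is omitted. Enzyme from BL21 may give phosphosites anyway, and even your five consistent ones could include background. Some labs see much more of this than others, so only your own material can settle it.

1. Prepare three fresh kinase reactions and at least three with enzyme and ATP alone, side by side. Don't economise on the latter, since background is erratic and one control could miss around half of it.

2. Ask the core to spike in β-casein before digestion, treat all tubes identically and run blanks between them.

3. Request each site's detection frequency in both groups, plus spike-normalised peak areas from every file, including files where the peptide wasn't identified.

4. Draw a site as a target if it rises reproducibly above the controls, allowing for scatter between tubes. Mark uncertain rises as possible, leave unchanged sites unassigned, and display the control values.

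If the controls are all clean, assign your reproducible sites to the kinase preparation. Until then, label them "detected".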